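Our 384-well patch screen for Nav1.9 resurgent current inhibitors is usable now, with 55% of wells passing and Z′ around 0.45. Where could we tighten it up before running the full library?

First check your measurement window. FHF-mediated Nav1.9 resurgent current peaks about 2 ms after repolarization, while a slow current, probably window current, builds even without FHF. Whole-step peaks or integrals can therefore select the wrong inhibitors. Use FHF-free wells to set a window between the tail and the slow rise. Report late current separately, since subtracting it underestimates resurgence.

Then work on the pass rate. At 55%, even independent duplicates leave about 20% of compounds without a result, whereas 70% cuts that to 9%. Sort the failed wells from your last few plates by cause and tackle the biggest group.

1. Small currents are the likeliest problem with Nav1.9. Try 28 to 30 °C overnight, and bank one high-expressing batch for the whole screen.
2. For poor catch or seals, harvest gently at 60 to 80% confluence and titrate cell density. Compare multi-hole chips if expression varies widely.
3. To raise Z′ above 0.5, wait for a stable baseline, normalize each well to itself, and correct for drift against time-matched vehicle wells. Charge integrated within that early window and averaged over three to five sweeps is usually quieter than a single peak.
4. Spread at least 16 vehicle and 16 full-block wells across each plate, with DMSO matched at 0.3% or less.
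5. Measure transient current in the same run to separate selective inhibitors from general blockers. Apply amplitude cutoffs only before compound addition, or you'll discard hits.

Then pilot about 1,000 compounds at 10 µM on two days, calling hits at three robust standard deviations from vehicle. If they reproduce, go ahead even at Z′ 0.45, requeue failed wells, and confirm hits with concentration-response curves.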